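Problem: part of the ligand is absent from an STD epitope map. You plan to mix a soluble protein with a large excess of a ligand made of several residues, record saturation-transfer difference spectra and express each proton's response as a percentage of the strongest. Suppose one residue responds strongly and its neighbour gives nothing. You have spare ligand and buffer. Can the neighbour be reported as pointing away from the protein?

Treat that residue as unresolved until you have seen that its signals stay sharp with this protein. A protein can broaden one residue so severely that it gives no STD, even at 50-fold ligand excess. Human galectin-4 does this to the internal galactose of linker-bearing lacto-N-neotetraose at 800 MHz and 308 K, while the terminal galactose gives very strong STD. How often other systems behave this way is not established, so check yours.

1. Record a 1D proton spectrum of the ligand alone and another with protein at your STD ratio. Match the buffer, temperature and field.
2. Leave the relaxation filter off in both, because it suppresses broad signals.
3. Overlay the spectra and look for particular signals that broaden markedly or vanish only with protein. Repeat for every protein, including close relatives.
4. If there is no marked selective broadening, use the percentages as usual.
5. If there is, distrust that protein's whole percentage map. STD is a difference between two spectra, so it is unmeasurable for a signal lost in noise. Normalization still gives some surviving proton 100%, which makes an incomplete map look convincing.
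6. A workable replacement is a qualitative map. Mark selectively broadened protons as probably involved in binding, and separately mark those with clear STD. Leave signals that are already broad in the free ligand undetermined.

Why would only one residue broaden? The likely cause is exchange between free and bound ligand, which broadens protons in the binding site. The broadening could, however, arise from only a minor complex, with the protein mainly binding the residue that gives strong STD. Your decision does not depend on settling this, because percentages cannot rank the two residues in either case. Run the overlay, and withdraw the percentage map if it shows marked selective broadening.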